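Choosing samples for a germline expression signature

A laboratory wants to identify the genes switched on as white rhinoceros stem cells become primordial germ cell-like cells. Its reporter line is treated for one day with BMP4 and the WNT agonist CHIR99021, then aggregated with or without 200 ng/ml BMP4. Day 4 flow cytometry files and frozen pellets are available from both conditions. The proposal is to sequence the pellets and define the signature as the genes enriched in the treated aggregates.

A signature is meaningful only if the reference sample lacks the cells of interest. That cannot be assumed here. Although germline specification requires BMP, both groups already received it during preinduction, and in some lines a second exposure reduces germ cell formation. The supposed reference could be the richer sample, in which case germline genes would appear to be switched off.

Establish what each condition contains before sequencing. Draw the reporter gate from undifferentiated and reporter-free cells and apply it to both groups. Next, hold preinduction constant and compare aggregate doses such as 0, 25, 75 and 200 ng/ml, treating zero as a fully replicated candidate for production. Select on percentage and on yield, the positive fraction multiplied by live cells per aggregate.

Sort positives from the chosen condition and check for SOX17, TFAP2C, POU5F1 and NANOS3, with lowered SOX2. Build the signature by comparing them with sorted negative cells and the starting culture.

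Suppression by BMP4 is only sparsely documented, so each clone's own dose response must decide the matter.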